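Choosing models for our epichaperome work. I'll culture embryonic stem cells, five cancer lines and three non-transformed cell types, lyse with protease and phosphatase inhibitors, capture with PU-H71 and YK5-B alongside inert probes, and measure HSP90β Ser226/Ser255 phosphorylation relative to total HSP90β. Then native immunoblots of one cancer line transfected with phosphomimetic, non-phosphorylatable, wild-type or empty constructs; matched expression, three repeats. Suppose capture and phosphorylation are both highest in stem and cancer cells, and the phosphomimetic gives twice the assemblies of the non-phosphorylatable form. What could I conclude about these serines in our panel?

Probe capture responds both to how much HSP90 is present and to how well it retains the ligand, so HSP90-rich cells could give more signal without more epichaperomes. Inert probes would not reveal that. However, these ligands favour assembled HSP90, and you can check capture against the totals you already measure. Abundance alone would explain neither a higher phosphorylated fraction nor a difference between equally expressed mutants.

The native blot responds to charge and shape as well as size, so the substitutions might alter migration. Two extra charges in an already very acidic linker should shift a band only slightly, though, and are unlikely to double the high-molecular-weight signal. If these positions were irrelevant, the mutants and wild type should look alike. Endogenous HSP90β would tend to dilute their difference.

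Culture conditions could also encourage both phosphorylation and assembly. That would matter for a claim about tissue, but you are choosing among cultured models, and the mutants are compared in the same cells under the same conditions.

You could reasonably conclude that Ser226/Ser255 phosphorylation tracks epichaperome abundance across your panel, and that negative charge at these sites promotes assembly in the line tested, supporting a causal contribution from phosphorylation. The wild-type lane will show whether the twofold difference is mainly a gain with the mimic or a loss with the non-phosphorylatable form. The result would not separate the two serines or establish causation in the other lines, but it would justify using the stem and cancer cells as epichaperome-high models and the non-transformed cells as low comparators.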